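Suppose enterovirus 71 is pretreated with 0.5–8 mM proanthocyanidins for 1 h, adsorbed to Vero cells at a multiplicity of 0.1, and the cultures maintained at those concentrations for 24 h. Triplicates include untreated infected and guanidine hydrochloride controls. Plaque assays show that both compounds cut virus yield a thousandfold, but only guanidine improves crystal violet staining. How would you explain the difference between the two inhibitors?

It helps to separate what the two assays measure. Crystal violet reports how much cell material remains attached, so staining falls whether the virus or the compound kills the cells. Plaque yield reports infectious virus recovered, which falls if replication is blocked, but also if the host cells are too damaged to make virus. Guanidine behaves as a selective inhibitor should: it blocks viral RNA replication through the 2C protein, and the spared cells stain.

The proanthocyanidin dose is the main concern. Even as dimers, 0.5–8 mM is roughly 0.3–5 mg/mL, a heavy 24-hour exposure to tannins that bind proteins and membranes and can generate peroxide in medium. Toxicity is likely over much of that range. A compound with no selective antiviral action could therefore give exactly your result, with little virus and no rescue of staining. Neither of your controls tests this.

Tannins could also aggregate or inactivate virions during pretreatment, or in the harvested sample, and lower the plaque count. That is plausible here, but it does not explain the staining by itself. At a multiplicity of 0.1, about 90% of cells initially escape infection, so a harmless compound that suppressed spread this strongly should preserve the monolayer. Guanidine shows that such protection is detectable.

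The likeliest explanation is that guanidine inhibits the virus while sparing the cells, whereas the proanthocyanidins damage the cells, replacing viral killing with chemical killing. Their thousandfold reduction cannot yet be credited to selective antiviral activity. Treat uninfected Vero cells with the same doses for 24 hours, and assess staining, morphology and cell counts, since polyphenols can directly reduce tetrazolium dyes. Then titrate into the low micromolar range, looking for reduced yield with healthy cells. To test direct inactivation separately, pretreat the virus and dilute the compound to an inactive level before adsorption.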